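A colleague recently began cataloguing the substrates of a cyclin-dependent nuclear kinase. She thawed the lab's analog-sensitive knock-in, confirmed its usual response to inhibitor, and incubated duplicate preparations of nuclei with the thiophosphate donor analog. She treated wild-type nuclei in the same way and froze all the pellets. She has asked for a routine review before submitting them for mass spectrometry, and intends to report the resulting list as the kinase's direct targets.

She should hold the submission and prepare knock-in cells that also express the analog-sensitive kinase from a tagged construct. Two checks qualify those cells for use: an immunoblot showing more kinase, and an immunoprecipitation showing that the tagged protein carries its cyclin.

The weakness in her attempt is that drug sensitivity stood in for evidence of adequate labeling. Her pellets may yield only a fraction of the accessible sites, with the textbook substrate absent. Raising the kinase level can restore such omissions, though this has not been shown broadly.

She can judge for herself by alkylating portions of the old and new preparations and probing for thiophosphate ester, adding overexpressing nuclei incubated with plain ATP as a second negative control. If the frozen material gives an intense, specific signal and goes on to yield known substrates, it will do. Otherwise she should use the supplemented cells, provided their labeling clearly improves.

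Hits obtained with elevated kinase remain candidates until supported by inhibitor phosphoproteomics at endogenous levels and, for important ones, purified enzyme. Her report should not rule out proteins that are missing.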